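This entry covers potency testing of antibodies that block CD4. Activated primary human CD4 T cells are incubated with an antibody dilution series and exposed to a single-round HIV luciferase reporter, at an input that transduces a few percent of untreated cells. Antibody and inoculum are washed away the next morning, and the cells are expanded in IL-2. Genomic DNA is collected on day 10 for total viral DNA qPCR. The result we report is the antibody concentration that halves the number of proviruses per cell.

Use the standard day 10 harvest for this assay.

A late harvest misleads when a treatment changes how strongly proviruses are expressed, as LEDGINs can. In dividing primary T cells, cells expressing viral genes appear to be outgrown, so controls lose proviruses while silenced cultures keep them. Such drugs need Alu-LTR qPCR around day 3, repeated around day 7.

A CD4-blocking antibody acts at entry. Particles that escape it integrate and express as usual, so any later loss should remove the same fraction of proviruses at every dose. That fraction cancels on normalization to the control.

1. Set up replicate wells for the dilution series, an isotype control and cells without reporter. The last two define full transduction and assay background.
2. Keep the reporter input low and identical across wells. Most transduced cells then carry one provirus, whatever the antibody dose.
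3. Feed and split all cultures on the same schedule. Division dilutes unintegrated DNA, and it should do so equally throughout the plate.
4. Extract DNA on day 10. By then, total viral DNA in well-expanded cultures is a reasonable stand-in for integrated DNA.
5. Run qPCR for viral DNA and a single-copy gene, with standards for both. Calculate copies per cell as 2 × viral copies / reference copies, because each diploid cell has two reference copies.
6. Divide each value by the isotype control from the same donor. This removes donor differences in susceptibility, along with any loss shared by all wells.
7. Fit a four-parameter logistic curve against log concentration, and report the concentration giving a ratio of 0.5. Fit donors separately so that their variation remains visible.

Label the absolute counts as day 10 values, since they may be lower than the number originally integrated. The relative curve gives the potency without an extra harvest.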